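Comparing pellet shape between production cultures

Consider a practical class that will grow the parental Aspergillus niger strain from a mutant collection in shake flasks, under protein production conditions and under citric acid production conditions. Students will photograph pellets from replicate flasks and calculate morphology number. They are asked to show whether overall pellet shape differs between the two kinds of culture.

Morphology number suits this task. It can mislead when inducer doses are ranked for a mutant's recovery, because declining solidity can cancel improving aspect ratio. Here only the parent is grown, and the score does distinguish its protein and citric acid cultures.

For each correctly outlined pellet, calculate MN = (2 × √area × solidity) / (√π × maximum diameter × aspect ratio). A smooth circle scores 1. Average within each flask, treat flasks as the replicates, and report the difference in MN between conditions with its confidence interval.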